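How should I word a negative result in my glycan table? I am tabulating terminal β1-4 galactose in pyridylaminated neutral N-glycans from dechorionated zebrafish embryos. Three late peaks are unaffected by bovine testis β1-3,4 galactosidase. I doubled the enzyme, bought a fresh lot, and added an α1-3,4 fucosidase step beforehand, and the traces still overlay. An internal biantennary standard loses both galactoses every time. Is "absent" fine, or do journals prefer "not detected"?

**Best answer**

Use "resistant, unresolved" until you have structural information. Zebrafish can extend Lewis x with another galactose, producing a terminal Galβ1-4Gal. Bovine testis galactosidase handles the linkage in your standard, where galactose sits on GlcNAc, yet leaves this one alone. The same cap blocks α1-3,4 fucosidase, so your pretreatment does not rescue the test. Resisting both enzymes is actually a reason to look for it.

Here is how to settle the entries.

1. Run LC-MS on each peak. For your label, the protonated mass is 97.076 plus 162.053 per hexose, 203.079 per HexNAc and 146.058 per deoxyhexose.
2. Look for more hexoses than three core mannoses and one galactose per antenna can explain. For example, a glycan with one core GlcNAc and two Lewis x antennae appears near 1808.69, and each cap adds 162.05. Extra mannose and alternative branching can imitate this.
3. Get a β1-4-specific galactosidase, since the bovine one cannot distinguish β1-3 from β1-4. Check it on a known Galβ1-4Gal glycan, and pair every digest with an inactive-enzyme aliquot.
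4. Follow fucosidase and then galactosidase treatment by mass. Drops of 146 and then 162 Da indicate ordinary fucosylated antennae. A partly digested product may still have a capped arm.
5. Fragment whatever remains. Hex2HexNAc1dHex1 from an antenna supports capping, but says nothing definite about linkage.
6. If your new enzyme passed its check, use it first, follow with fucosidase, and finish with galactosidase, verifying each loss. Otherwise, use authentic standards or methylation analysis and NMR.

Report "present" for linkage-specific cleavage or independent structural proof. Reserve "absent" for fractions in which composition, structure, or digests validated on both antenna types exclude the residue from all peaks.

The evidence for these resistances is qualitative and does not predict other enzymes. *Streptococcus pneumoniae* galactosidase may cut the cap, and step 3 will tell you.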